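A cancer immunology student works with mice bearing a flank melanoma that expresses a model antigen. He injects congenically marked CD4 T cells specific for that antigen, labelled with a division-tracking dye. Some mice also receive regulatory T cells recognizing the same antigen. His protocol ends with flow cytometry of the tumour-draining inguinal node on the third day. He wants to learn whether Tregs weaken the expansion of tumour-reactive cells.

**Question 1. If the Treg recipients had more responders and greater dye dilution in that node, would suppression be ruled out?**

No. A node's contents reflect departure as well as division. In controls, divided cells leave for the circulation, whereas antigen-specific Tregs appear to hold them behind. Tregs can also begin dividing roughly a day after responders, so this holding effect may show before their restraint of division does. Even an index corrected for precursor numbers is biased, since it uses only the cells that stayed.

**Question 2. What should he collect and measure?**

Above all, he needs several sites on consecutive days. He should start with days 3, 4 and 5, using at least three to five mice in each group daily. A pilot without Tregs should confirm that this window includes early division, splenic arrival and the drop in node numbers.

At each harvest he should determine absolute responder numbers, gating out Tregs, in the draining node, spleen, tumour and a non-draining node. He should compare their dye profiles and compute the expansion index, ΣNᵢ/Σ(Nᵢ/2ⁱ), where generation i contains Nᵢ cells. The index should be dropped when undivided or divided cells are too rare to fit. By around nine divisions the peaks merge, which can conceal late suppression. Annexin V and viability stains address death, while CXCR3 helps assess tumour homing in a Th1 response.

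**Question 3. How should he reach and test a conclusion?**

Fewer responders across sites, less dilution and similar apoptosis support suppressed proliferation. A surplus of divided cells in the node alongside shortages in spleen and tumour suggests retention. Node numbers that climb with Tregs as control numbers fall suggest late exit.

Retention has been inferred in just one infection model, so he should test this reading in tumours. He can treat further groups, with and without Tregs, with daily FTY720 beginning just before transfer. Near absence of divided splenic responders confirms that exit is blocked. A proliferation deficit under those conditions is unlikely to result from egress.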